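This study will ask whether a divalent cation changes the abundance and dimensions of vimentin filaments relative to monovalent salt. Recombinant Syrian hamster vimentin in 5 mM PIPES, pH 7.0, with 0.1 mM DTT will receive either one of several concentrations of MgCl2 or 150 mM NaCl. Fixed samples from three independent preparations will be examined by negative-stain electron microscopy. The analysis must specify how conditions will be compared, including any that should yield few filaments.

Negative-stain images will serve as the measure of assembly. Such images are misleading for vimentin treated with zinc, which leaves little on grids although it associates in solution and forms thick fibres on glass. The inducers in this study are MgCl2 and NaCl. Both give regular filaments that EM displays well, so the standard analysis applies.

1. Each protein preparation will be divided among all conditions. Protein concentration, incubation time, temperature, fixation, adsorption and staining will be held constant.
2. Grids will be coded, and fields will be selected by a fixed sampling pattern over intact support film. Fields with few or no filaments will stay in the dataset.
3. Abundance will be expressed as total traced filament length divided by the area imaged. Objects will also be classed as extended filaments, short rods or irregular particles.
4. Width will be measured perpendicular to the filament axis at a single calibrated magnification, avoiding crossings. Several positions will be averaged to give one value per filament.
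5. Contour length will be recorded where both ends are visible. The proportion of filaments running out of the field will be reported with it.
6. Measurements will be summarized within each preparation and condition, with the preparation as the unit of replication. Each MgCl2 condition will be compared with the NaCl sample from the same preparation, and differences will be given with confidence intervals.
7. Figures will show the values for all three preparations, together with micrographs chosen from near the median of each condition.

Conclusions about filament dimensions will rest on the width and length measurements. Any MgCl2 concentration that consistently yields few filaments beside a well-populated NaCl reference will be reported as supporting poor filament assembly.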